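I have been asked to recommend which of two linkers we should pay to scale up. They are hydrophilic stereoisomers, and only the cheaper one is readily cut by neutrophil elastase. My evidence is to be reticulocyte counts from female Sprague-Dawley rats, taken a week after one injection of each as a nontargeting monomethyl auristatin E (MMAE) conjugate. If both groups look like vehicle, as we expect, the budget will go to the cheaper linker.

The whole purchase rests on a count taken after just one injection. Both linkers can leave reticulocytes near normal at that point, although four weekly doses deplete marrow markedly with the cleavable one and minimally with its resistant partner. I could end up funding the more toxic linker on the strength of a tie.

So I need about a month of animal work. I will check that the conjugates differ in cleavage but match in hydrophobicity, plasma binding and loading, at about four drugs per antibody. Groups of six rats will receive vehicle or a conjugate at 10 mg/kg intravenously on days 1, 8, 15 and 22. I want neutrophils and reticulocytes counted before the second injection and on days 23 and 29, then myeloid and erythroid cellularity graded in sternum and femur on day 29. I also need unconjugated MMAE measurements and confirmation that antibody exposure is similar, so that I do not credit a linker merely because its conjugate clears faster.

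I will hold the scale-up order and base my recommendation on the late counts and marrow grades.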